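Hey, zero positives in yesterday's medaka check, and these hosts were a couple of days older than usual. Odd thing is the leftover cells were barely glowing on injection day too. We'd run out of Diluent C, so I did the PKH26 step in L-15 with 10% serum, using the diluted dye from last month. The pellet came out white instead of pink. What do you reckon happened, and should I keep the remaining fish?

The labelling almost certainly failed. A white pellet and dim cells on injection day mean very little dye went in, so your zero doesn't tell you whether the cells colonised. PKH26 needs salt-free, protein-free conditions: the salts in L-15 make it aggregate, and serum binds it, which is why serum is used to stop the reaction. Diluted dye also doesn't keep, so last month's was probably useless already. The older hosts may have lowered colonisation too, but you can't judge that from this run.

Keep the fish if you have another way to recognise donor cells, such as a transgene, a strain-specific PCR marker or a pigment difference you could see in offspring. PCR on dissected gonads is quickest, while breeding tells you whether the cells are functional. If the hosts were sterilised, germ cells well above the level in uninjected siblings would also be good evidence. If PKH26 was your only marker, I wouldn't grow them on, as Vasa staining alone can't separate donor from host. Record the run as a labelling failure and leave it out of your colonisation figures.

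For the repeat, get more Diluent C and go back to the ethanolic dye stock. Wash the cells in serum-free medium, remove as much liquid as possible and resuspend in Diluent C. Mix quickly with an equal volume of freshly made double-strength dye, using your usual concentration or starting around 4 to 10 µM final. After two to five minutes, stop with an equal volume of serum for a minute, then wash three times, moving to a clean tube.

Try that on spare cells first. A pink pellet and bright, viable cells confirm the diagnosis, whereas another white pellet means the stock needs replacing. Then return to your usual host age, and check a few fish straight after injection. If you still want to know about older hosts, inject a group alongside using the same labelled cells.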